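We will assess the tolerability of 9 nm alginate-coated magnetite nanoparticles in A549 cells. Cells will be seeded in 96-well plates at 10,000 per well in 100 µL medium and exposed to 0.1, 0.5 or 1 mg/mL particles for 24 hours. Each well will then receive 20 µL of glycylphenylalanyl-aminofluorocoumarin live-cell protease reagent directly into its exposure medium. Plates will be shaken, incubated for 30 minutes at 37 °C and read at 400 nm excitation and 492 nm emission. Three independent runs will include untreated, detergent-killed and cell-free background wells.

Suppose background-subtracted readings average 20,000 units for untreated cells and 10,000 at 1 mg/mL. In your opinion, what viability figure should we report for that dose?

The arithmetic gives me 10,000 divided by 20,000, or 50%, but that equals viability only if a live cell yields the same detected light in both wells. Here the reagent goes straight into the exposure medium, so the particles are still present during the read. Magnetite absorbs strongly at 400 nm and appreciably at 492 nm, so it can intercept both excitation and emission.

How much absorption would I need? Halving the signal takes a combined effective absorbance of only about 0.3. After reagent addition, the particles are at about 0.83 mg/mL in a layer roughly 3.5 mm deep. Such a suspension is visibly dark brown, and my rough estimate is an absorbance of one or more through that depth at 400 nm. The actual loss depends on settling and whether the plate is read from above or below, but it could readily account for the entire drop. Even the lower doses may be affected.

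I then ask whether the controls correct this. Cell-free subtraction removes added background light, but it cannot restore light that was absorbed, even if the blanks contain particles. Detergent-killed cells only define the floor. Neither tells me how much of the live-cell signal gets through.

I would not report a viability figure from these readings. I would report 50% of control fluorescence, confounded by particle absorption. True viability is probably considerably higher and could be near 100%, but it takes a test to say. I would add particles to untreated wells after the signal has developed and read immediately before and after, or measure free aminofluorocoumarin with each particle dose, to size the optical loss. For the viability figure itself, I would wash off the particles before adding reagent and confirm by live/dead cell counting, including detached cells, since cell-associated particles will survive washing.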